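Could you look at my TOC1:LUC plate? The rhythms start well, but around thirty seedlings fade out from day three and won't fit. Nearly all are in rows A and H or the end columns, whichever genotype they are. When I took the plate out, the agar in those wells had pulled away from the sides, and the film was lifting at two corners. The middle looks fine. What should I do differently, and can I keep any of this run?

From your description, the outer wells dried out. Shrunken agar, lifting film and failures that follow position rather than genotype all point to evaporation through a poor seal.

Next time, make sure the rim is dry and the agar has cooled before sealing, then press the film down with a roller, especially along the edges and corners. If it still lifts, use a stronger adhesive film or a heat seal. Keep any ventilation to one fine pinhole per well. Use about 250 µL of medium in standard wells if that leaves room for the seedlings, and fill the 36 outer wells with water or plain agar as a buffer. That leaves 60 for plants, with genotypes spread evenly among them. If you need all 96, first run a sealed plate of plain agar for the full duration and inspect the edges. Should drying persist, look for a fan blowing across the plate or a reader running warm. Weighing the plate before and after is an easy way to compare seals.

You can keep the middle of this run. Exclude the whole outer ring, including wells that happened to fit, so that you select by position rather than by result. Check the next ring too, particularly near the two lifted corners, and drop any wells with shrunken agar. Then fit your usual window, such as 24 to 120 hours, and compare that ring with the centre within each genotype. If they agree, the periods should be sound.

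I wouldn't take periods from the faded seedlings, because two cycles are too few and water stress probably began before the signal fell. Record the exclusion and count what remains. Around ten to twelve good seedlings per genotype usually gives a useful comparison, but any genotype that sat mostly along an edge will need repeating.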